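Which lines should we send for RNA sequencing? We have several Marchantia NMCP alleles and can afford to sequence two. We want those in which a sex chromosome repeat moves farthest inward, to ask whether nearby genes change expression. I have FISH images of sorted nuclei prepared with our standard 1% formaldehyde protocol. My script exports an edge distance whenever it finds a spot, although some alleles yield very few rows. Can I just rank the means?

That ranking could put your most altered lines last. Formaldehyde at a dose suitable for wild type can suppress mutant FISH signals, and the surviving spots may be the most normal ones. Count the fraction of intact nuclei with signal for each allele. Then prepare all lines, including wild type, at 0.1%, with 0.3% and 1% alongside under matched conditions, since evidence for the lowest dose is limited. Rank distances at one concentration that preserves nuclear outlines and gives high, comparable detection, counting diffuse signals too. Choose your sequencing samples from that ranking.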